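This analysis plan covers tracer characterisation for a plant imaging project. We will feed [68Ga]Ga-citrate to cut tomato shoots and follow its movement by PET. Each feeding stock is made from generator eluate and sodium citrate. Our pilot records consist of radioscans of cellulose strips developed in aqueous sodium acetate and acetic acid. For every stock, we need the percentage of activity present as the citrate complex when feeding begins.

A radioscan arises as solvent carries each species along a strip and a detector records where activity ends up. Species that stop together are counted together. On cellulose in aqueous acetate, free gallium can settle partly near Rf 0.2 and partly near 0.95, with the citrate complex. We will therefore treat pilot purities as upper bounds.

Stocks will instead be assayed on iTLC-SG in about 0.1 M each of sodium acetate and acetic acid, where free gallium is expected near 0.1 and the complex near 0.9. Because this behaviour is not consistent between laboratories, we will first run eluate and product separately on both supports. Work will proceed only if eluate on iTLC-SG forms one near-origin peak with nothing in the product region.

Purity will equal 100 × counts beyond the boundary near Rf 0.5 / all counts, corrected for background and decay. Stocks must exceed 95%.

A companion iTLC-SG strip in acid-citrate-dextrose solution A will give colloid as the percentage remaining at the origin. We will report this separately, without subtracting it again.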